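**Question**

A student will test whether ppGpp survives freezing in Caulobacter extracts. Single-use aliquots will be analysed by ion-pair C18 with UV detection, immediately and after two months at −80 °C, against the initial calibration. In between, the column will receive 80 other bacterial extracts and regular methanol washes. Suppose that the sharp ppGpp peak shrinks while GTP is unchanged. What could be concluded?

**Model answer**

Repeated thawing can be dismissed, because each aliquot is used once.

However, the measuring device ages along with the sample. If intervening work leaves a residue that affects one compound particularly, a change in the device will resemble selective decay.

The 80 extracts could leave divalent metals, which methanol removes poorly. These probably explain why E. coli extracts can split ppGpp after 30–50 injections, far short of a 250-injection column life. The same should be suspected here, so degradation has not been shown.

The student should inject fresh ppGpp standard on both dates and compare area, width and symmetry. The column, if stable at pH 8, should be washed every 20–25 injections with 50 mM EDTA, pH 8.0, bracketed by 5% acetonitrile rinses and followed by re-equilibration. A loss that disappears after washing points to the column. If spiked extracts remain hard to quantify even then, the comparison needs a separate anion-exchange run.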